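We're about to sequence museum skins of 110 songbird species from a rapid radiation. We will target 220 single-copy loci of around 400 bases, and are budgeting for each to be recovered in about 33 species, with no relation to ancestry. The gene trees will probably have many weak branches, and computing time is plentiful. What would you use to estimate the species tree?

**Reply:** I would start from how much of the full set each input covers. As coverage dwindles, the best method can trade places with the runner-up, and between the conditions where each is known to win, neither can be assumed better.

Your loci will lack 70% of the birds. With random gaps of 20–60%, hybrid weighted ASTRAL outperforms unweighted ASTRAL-III. At 80% it can do worse, even with noisy gene trees, so your weak branches don't decide the matter. Neither the cause nor the crossover point is known, and committing to one program could leave you with the poorer tree.

Run both. Give the weighted program uncollapsed trees with aBayes supports, rescaled as (3s − 1)/2 for each value s. Give ASTRAL-III the originals, since adding supports can arbitrarily resolve polytomies among identical sequences. If important clades conflict, simulate genes on a plausible tree, impose your own absences, re-estimate trees and supports, and compare Robinson–Foulds errors across paired replicates. Should recovery slip to about 22 species per locus, or 80% missing, run Asteroid and unweighted ASTER alongside ASTRAL-III.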